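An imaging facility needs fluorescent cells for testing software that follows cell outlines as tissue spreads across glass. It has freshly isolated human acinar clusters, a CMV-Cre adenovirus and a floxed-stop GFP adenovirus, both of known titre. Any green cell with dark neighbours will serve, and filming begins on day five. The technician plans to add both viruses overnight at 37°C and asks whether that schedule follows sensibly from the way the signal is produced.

A cell turns green when it receives both vectors, makes enough Cre to remove the stop cassette, and then accumulates GFP. Given time for expression, the labelled fraction is approximately D × R, where D is the fraction receiving both vectors and R is the probability of recombination in those cells.

Longer exposure generally raises D, whereas R depends on the promoter driving Cre. When that promoter is amylase, time at 37°C lowers R, because human acinar cells quickly become duct-like and silence it. That is when overnight transduction at 4°C, followed by washing and rewarming, helps: it holds the acinar state during delivery.

Here Cre is driven by CMV, which stays active whether the cells are acinar or duct-like. Losing amylase therefore does not lower R, and chilling has no promoter activity to rescue.

The technician should proceed at 37°C. Calculate each stock volume as the chosen multiplicity × cell number ÷ infectious titre, incubate overnight, wash, and continue culture. On day five, select fields with well-separated green cells and begin filming.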